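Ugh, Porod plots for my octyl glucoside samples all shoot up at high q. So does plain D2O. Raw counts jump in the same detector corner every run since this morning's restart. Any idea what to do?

This is almost certainly a detector or background problem from the restart, since plain D2O shows it too. The corners supply your highest q, and the q⁴ weighting magnifies any extra counts there.

1. Tell the instrument scientist now, and show them 2D images from before and after the restart. Leave the detector voltages and electronics to them.
2. Count for a few minutes with the shutter closed. If the corner stays hot, suspect noisy electronics or an outside radiation source. If it clears, run with the beam blocked at the sample position to look for stray radiation from displaced shielding. If both are clean, check for something clipping the beam near the sample.
3. Mask the corner generously and reduce everything since the restart again, using the same mask for samples, backgrounds and standards. D2O should come out nearly flat, and sectors away from the corner should agree with each other.
4. After any repair, take fresh blocked-beam, empty-cell and D2O runs, and repeat one sample.

Your data are probably recoverable, and you can keep measuring if the rest of the detector is stable. If masking costs too much high q, move the detector closer or offset it. Any smooth upturn remaining in the Porod plots is probably incoherent background, so subtract a fitted constant for each sample.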